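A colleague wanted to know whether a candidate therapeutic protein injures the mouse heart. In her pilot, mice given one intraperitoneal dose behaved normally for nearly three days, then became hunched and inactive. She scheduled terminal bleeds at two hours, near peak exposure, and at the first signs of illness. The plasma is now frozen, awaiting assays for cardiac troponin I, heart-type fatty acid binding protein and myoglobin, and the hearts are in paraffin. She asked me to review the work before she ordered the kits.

These proteins enter blood while injured muscle cells leak, and they are cleared as leakage subsides. At two hours, damage may not have begun. By day three, release may be over although the heart remains damaged. Markers can therefore be high in mice that look healthy and normal in sick ones, so both of her bleeds could miss an injury.

I recommended another cohort, handled as follows.

1. Use the pilot to define when mice look well, and bleed groups inside that interval, at about 24 and 48 hours. This change matters most. Add 6–8 hours if possible, and advance the 24-hour bleed if signs begin appearing near it.
2. Give each time its own vehicle controls, bled identically. Avoid cardiac puncture if possible, since it can itself release markers.
3. Look for agreement among the assays, but trust troponin most. The other two proteins also come from skeletal muscle.
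4. Fix some heart in glutaraldehyde for electron microscopy, including tissue from mice later euthanized for illness. Paraffin sections can look normal despite injury, so they cannot be relied on to rescue mistimed bleeds. Neither normal sections nor a normal day-one echocardiogram should overrule raised troponin.
5. Treat samples from sick mice as supplementary, and report any negative result as applying only to the hours sampled.

These times rest on limited work with one injected protein, and labs disagree on whether troponin falls after 36 hours or remains clearly raised at 48. If she can spare mice, she should check at roughly 2, 6, 12, 24, 36, 48 and 72 hours, as humane endpoints allow, then keep the earliest clear rise and a later elevated time. Evidence of rapid injury would justify sampling at one to three hours, while cumulative toxicity would call for later bleeds.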